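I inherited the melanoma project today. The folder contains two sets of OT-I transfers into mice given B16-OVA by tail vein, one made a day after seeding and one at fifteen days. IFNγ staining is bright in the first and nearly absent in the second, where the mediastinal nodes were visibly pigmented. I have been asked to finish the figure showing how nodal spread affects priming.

I can't use that first set as normal tumor priming, because the injection itself probably inflated it. What I'm missing is a transfer around day 7, with nodes PCR-negative through harvest, plus a stable line that never invades. I'll read CD69 at 24 hours and IFNγ at five days in separate mice.

I expect those little nodules to provide ample antigen, so CD69 should rise while IFNγ stays low. That would mean differentiation fails without spread or progressive growth. Other labs' findings are inconsistent, though, so I need to see it here before writing the legend.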